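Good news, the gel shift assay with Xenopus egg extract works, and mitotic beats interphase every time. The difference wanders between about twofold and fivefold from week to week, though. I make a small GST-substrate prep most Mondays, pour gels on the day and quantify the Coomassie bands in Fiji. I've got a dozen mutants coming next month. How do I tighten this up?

I'd start by changing what you calculate. Measure shifted signal as a fraction of the total in each lane, and compare those fractions directly. A fold change is very sensitive to a faint interphase band: 50% over 10% is fivefold, while 50% over 25% is twofold. Reanalyse your existing gels this way, with the same background subtraction and unsaturated images, to see which side is moving.

Then remove the weekly variables. Make one large wild-type prep and freeze single-use aliquots at −80 °C, and purify the mutants alongside it, checking concentration and degradation on one gel. Extract is probably the largest biological variable, so prepare matched mitotic and interphase extracts from one batch of eggs and snap-freeze enough for the whole series. Add cycloheximide to the interphase extract to stop cyclin building up, and check a thawed aliquot of each for H1 kinase activity.

Check each prep without extract too, with and without phosphatase. Protein from E. coli can arrive partly phosphorylated, which would compress your fold change and might vary between preps. If you see a phosphatase-sensitive shift, dephosphorylate the batch, repurify it to remove the phosphatase, and score only the increase in shifted fraction over time zero.

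Run one time course, then choose a time before the mitotic shift plateaus so that partial defects show. Keep temperature, loading and destaining fixed. Pouring gels on the day is fine.

Put wild type in both extracts on every gel and express each mutant relative to it, with three independent runs and a second extract batch to confirm hits. If the interphase band is too faint to measure reliably, switch to a fluorescent stain or fluorescent anti-GST blot.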